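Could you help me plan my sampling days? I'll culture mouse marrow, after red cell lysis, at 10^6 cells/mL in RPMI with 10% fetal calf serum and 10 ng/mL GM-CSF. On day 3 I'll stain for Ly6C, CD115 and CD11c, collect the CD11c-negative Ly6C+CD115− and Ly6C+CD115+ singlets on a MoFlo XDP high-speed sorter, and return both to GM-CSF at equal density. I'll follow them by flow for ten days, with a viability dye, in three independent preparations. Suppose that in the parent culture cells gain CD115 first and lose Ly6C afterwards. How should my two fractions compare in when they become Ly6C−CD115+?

If cells gain CD115 before losing Ly6C, the route is Ly6C+CD115−, then Ly6C+CD115+, then Ly6C−CD115+. Your CD115+ fraction has one step left, while the developing cells in your CD115− fraction have two.

Could the stress of high-speed sorting disturb that order? It can kill some cells and briefly delay the survivors, but to reverse your comparison it would have to hold back the CD115+ cells selectively for a day or more, or make the others skip a stage. Both fractions pass through the same instrument and return to the same medium, and marrow myeloid cells generally resume differentiation after sorting. A shared recovery period of some hours is small against transitions that take days, and your viability dye will exclude the casualties. I would expect the order to hold.

The starting populations are not synchronised, so look for overlapping waves. The CD115− fraction will also include granulocytic cells that never take this route, so record absolute live counts alongside percentages and compare the onset and peak of Ly6C−CD115+ cells within each preparation.

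The sequence alone does not fix the length of the lag, so sample most densely at the start. Take an aliquot immediately after sorting, then sample daily on days 1 to 6, and again on days 8 and 10. As a rough planning estimate, allow one to three days for Ly6C−CD115+ cells to become prominent in the leading fraction, and another one to three days for the other.

**The Ly6C+CD115+ fraction should become Ly6C−CD115+ first. The Ly6C+CD115− fraction should follow later, after passing through a Ly6C+CD115+ stage.**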